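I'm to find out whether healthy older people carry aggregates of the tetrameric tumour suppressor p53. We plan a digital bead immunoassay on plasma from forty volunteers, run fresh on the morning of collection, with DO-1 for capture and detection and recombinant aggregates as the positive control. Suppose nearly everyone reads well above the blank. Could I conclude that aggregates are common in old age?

Freezer damage is the obvious objection, but these samples will never be frozen.

What bothers me is that we recognise an aggregate only by its having the same site twice. A test for repetition rejects single chains but can accept any assembly, including a protein's healthy form. Native p53 dimers and tetramers repeat the DO-1 epitope, and I can't assume that they fall apart in plasma. They are probably why controls read high with this pair. So I could conclude nothing about aggregation, and might report normal p53 as a sign of ageing.

I should keep DO-1 capture and try biotinylated PAb240, which detects a site exposed by unfolding and separates glioblastoma patients from controls far better. Recombinant aggregates favour DO-1, so they mustn't decide it. Before the survey, I'll run both detectors on at least ten patients and ten identically collected controls, and take the one that separates them with controls near the blank, even if its signal is weaker.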